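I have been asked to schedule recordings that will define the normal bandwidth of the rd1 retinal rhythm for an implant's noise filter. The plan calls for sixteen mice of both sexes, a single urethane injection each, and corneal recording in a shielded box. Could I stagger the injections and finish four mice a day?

Before booking anything, I notice that "normal" will be defined entirely in medicated neurons. What makes a recording possible can also rewrite it, just as heavily expressed calcium indicators can drive the brain circuits they report into seizures.

My convenient single injection is the problem. Urethane, by some unknown route, slows this rhythm to 7-8 Hz and takes about 4 Hz off its width. Sixteen mice would give me a precise specification for a misplaced, overly narrow filter.

I'll schedule around ketamine/xylazine instead, at 87.5/10 mg/kg. It lasts about an hour, so I'll attend one mouse at a time and give 10% ketamine doses before it fades. I expect a 10-15 Hz peak about 5 Hz wide, and with so little evidence behind that, I'll request a tunable filter.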